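Can an experiment be decided before it starts? I've been reading that slices of mature brain organoids attach to coated glass when freshly cut, but can fail after floating for a few days. The coating is the same, and possibly the cut face heals into something less sticky.

Protein-producing yeast offers another case. Kept longer in slow continuous culture, it can need more sugar for upkeep and survive less well once growth is nearly stopped. Nobody knows why. In both cases, an apparently neutral stage changes later performance.

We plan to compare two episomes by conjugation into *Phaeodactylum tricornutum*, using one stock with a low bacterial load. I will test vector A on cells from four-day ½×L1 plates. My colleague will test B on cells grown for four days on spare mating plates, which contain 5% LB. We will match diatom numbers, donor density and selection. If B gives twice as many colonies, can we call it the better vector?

All our matching begins at harvest, and the two batches arrive there by different routes. Equalising numbers does nothing to reset a cell's condition. Our growth plates correspond to the slices' floating period and the yeast's holding period, except that ours differ in food, so matching the timing won't help. The parallels can't give me the direction, but what is known of this diatom favours B's recipients. We could credit the vector with an advantage supplied entirely by the agar.

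Growth on ½×L1 with 5% LB roughly doubles the harvest, and also doubles the exconjugants from an equal number of cells. Altered physiology is plausible but unproven. Our few resident bacteria are no reason to forgo this. I'll grow all recipients on the LB agar for four days at 18°C under lights, check for overgrowth by microscope, pool them at 5 × 10⁸ cells/mL, and use 200 µL for each mating with either vector.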